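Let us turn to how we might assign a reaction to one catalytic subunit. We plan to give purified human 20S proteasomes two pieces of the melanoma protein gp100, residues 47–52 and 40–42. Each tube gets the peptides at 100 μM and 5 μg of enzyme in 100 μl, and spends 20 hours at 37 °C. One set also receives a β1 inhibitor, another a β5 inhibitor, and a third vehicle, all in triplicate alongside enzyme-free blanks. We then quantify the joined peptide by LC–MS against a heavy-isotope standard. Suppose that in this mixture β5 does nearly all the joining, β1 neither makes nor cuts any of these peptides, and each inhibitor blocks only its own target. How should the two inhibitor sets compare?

Imagine we finish with clean blanks and a well-behaved isotope standard, yet assign the reaction wrongly. Which step could have fooled us? Cross-inhibition and an indirect effect of β1 on the peptides are excluded by our suppositions, so the main candidate is the long incubation.

We have roughly 70 nM proteasome, or 140 nM β5 sites, working for 20 hours. Joining two free peptides is hydrolysis in reverse, so the yield will be small and the vehicle tubes may level off as formation and cleavage balance. Any β5 that escaped inhibition could then catch up, making the inhibitor look weaker than it is. For example, if the vehicle reaction ran for roughly five time constants, 1% residual activity would give about 5% of its product, whereas 10% would give about 40%. Erasing the difference requires both a leaky block and fast equilibration. With an effective inhibitor in excess, particularly an irreversible one added beforehand, that is unlikely. An early sample and a β5 activity check at 20 hours would tell us how literally to take the size of the drop.

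We might also wonder whether 100 μM peptides and concentrated enzyme force a condensation that cells would rarely perform. They certainly favour it, since formation depends on both fragments being available. But every tube has the same concentrations, and we are asking which subunit does the joining in this mixture. That concern limits what we can claim about cells without changing this comparison.

So we expect the β5 inhibitor set to contain much less joined peptide, approaching the enzyme-free blanks if the block is complete, while the β1 inhibitor set should match the vehicle. That pattern would correctly assign the joining to β5 under these conditions.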